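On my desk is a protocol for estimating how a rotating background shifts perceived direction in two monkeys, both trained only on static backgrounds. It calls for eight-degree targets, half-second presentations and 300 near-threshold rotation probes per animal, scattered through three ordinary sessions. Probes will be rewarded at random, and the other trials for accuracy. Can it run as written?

We will be measuring a bias in subjects that learn from reward, so I should ask whether they could learn it away. That takes a payoff for compensating and enough experience to attach a new criterion to each context. Over thousands of context trials, one-sided errors supply both despite random rewards on ambiguous ones, and the boundary then needs to follow the estimated perceptual shift.

These animals will meet rotation only 300 times, over three sessions, with no earlier exposure. All those trials are probes, so no answer to rotation pays better than another. This brief design suits random reward. I will run it as written and fit the curves afterwards.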